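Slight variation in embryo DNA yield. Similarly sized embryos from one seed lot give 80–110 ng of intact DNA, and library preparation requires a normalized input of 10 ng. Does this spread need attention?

No, that spread needs no attention. A range of 80–110 ng is only about 15% either side of the midpoint, which is tight for single embryo extractions. Small differences in cell number, grinding and elution recovery, along with ordinary measurement error, easily account for it. Even your lowest yield covers the library input eight times over, and normalizing removes the difference.

I would go straight to library preparation:

- Use each sample's own concentration from a fluorescent double-stranded DNA assay, such as Qubit or PicoGreen, because absorbance readings are unreliable for dilute extracts.
- Dilute an aliquot of each to a common concentration, such as 1 ng/µL for a 10 µL input, if that suits your kit. This lets you load the plate with a multichannel pipette.
- Use 10 mM Tris at pH 8 or the kit's recommended diluent, since the EDTA in standard TE can interfere with enzymatic fragmentation.
- Keep transfers at 2 µL or more for accuracy, and give every sample the same number of PCR cycles, following the kit's recommendation for 10 ng.

Make the dilutions shortly before use and freeze the remaining stocks at −20 °C in well-sealed, low-binding tubes. You will have plenty left to repeat any library.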